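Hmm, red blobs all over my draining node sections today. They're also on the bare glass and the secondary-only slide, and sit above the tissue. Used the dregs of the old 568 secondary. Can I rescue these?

Those are almost certainly aggregates from the old secondary, and the slides are probably usable. Precipitate collects at the bottom of the tube, and blobs on bare glass and the secondary-only slide can't be primary staining or anything in the node.

I'd try a rescue on one slide first:

- Soak the coverslip off in PBS, letting it slide away by itself. Hard-set mountant may need overnight.
- Wash three times for 10 minutes in PBS with 0.1% Tween 20, rocking gently, then rinse and remount. Expect only partial improvement, as aggregates can stick firmly.
- If they remain, use a confocal and collect only the planes within the tissue, since the blobs sit above it. Avoid projections that include the surface.

For counts or area measurements, mask the remaining blobs using the same rule on every slide, and exclude those areas from the denominator too. If you need intensities, or are looking for rare red cells, stain spare sections instead. Adding fresh secondary to these won't remove the deposits.

For the next run:

- Use a fresh vial or aliquot, spin it at 10,000 g or more for 10 minutes at 4°C, and pipette from the top.
- Dilute it just before use, typically to 1:500 for a 2 mg/ml stock, in filtered buffer.
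- Keep the slides in a humid chamber, because antibody that dries on leaves similar deposits.
- Include another secondary-only slide.

To confirm the cause in five minutes, put a drop of the diluted old secondary under a coverslip and compare it with buffer alone. Specks only in the antibody drop settle it. If the buffer has them too, remake it and the block, and pass both through a 0.22 µm filter. Either way, I'd bin the old tube.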